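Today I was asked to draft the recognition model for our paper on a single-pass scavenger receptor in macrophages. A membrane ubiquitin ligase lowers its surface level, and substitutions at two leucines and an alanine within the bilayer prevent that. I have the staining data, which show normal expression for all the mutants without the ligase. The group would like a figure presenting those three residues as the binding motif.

The usual first move would be to retest with gentler substitutions. But even those can introduce interference where no native side chain is needed. I will instead make the entire hydrophobic stretch polyvaline, preserving its length, anchors, flanks and tail lysines, and confirm normal surface levels. If the ligase still removes it as it does wild type, those three side chains are dispensable and our mutants probably interfere. If it resists, a requirement gains support. Meanwhile, my draft will say only that these substitutions are incompatible with downregulation.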